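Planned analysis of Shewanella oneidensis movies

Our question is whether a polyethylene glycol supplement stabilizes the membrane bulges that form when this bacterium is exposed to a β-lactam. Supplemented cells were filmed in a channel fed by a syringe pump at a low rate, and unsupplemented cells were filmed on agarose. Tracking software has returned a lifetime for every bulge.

A quick comparison would credit the polymer with any delay caused by pumping. Gentle flow can pull bulges free, after which they cease growing and survive longer. We will therefore compare against polymer-free runs with identical channel, flow rate, drug and medium switch. Bulges that separate or move independently will be scored as detached, an outcome competing with rupture. We will report their fraction and show lifetimes with and without them. Because support comes from limited E. coli observations, we will check our longest tracks for growth stopping after separation.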